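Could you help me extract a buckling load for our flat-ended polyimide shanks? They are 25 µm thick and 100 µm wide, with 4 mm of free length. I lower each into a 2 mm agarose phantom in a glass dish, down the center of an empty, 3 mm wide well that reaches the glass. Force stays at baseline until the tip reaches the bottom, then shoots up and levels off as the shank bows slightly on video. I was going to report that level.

Yes, report that level. A steep rise from a flat-ended probe needs more investigation when the probe is cutting through agarose. Such tips can produce cone-shaped cracks and squeeze the gel below, giving slopes tens of times those of a fine point, and rubbing along the shaft can add considerable force. Reports differ on how generally this holds, so anyone penetrating gel should test it with crack dye and a retraction trace.

Your shank travels down an open well and meets only glass. It has no gel to fracture or rub against, as the baseline during descent confirms. Use the ordinary buckling analysis.

1. Subtract the baseline recorded before contact.
2. Take the force where the trace levels off and the video shows bowing.
3. Repeat with fresh shanks, and give the mean and spread.
4. Compare with Euler's load, π²EI/(KL)², where E is the modulus, L is the free length, and I is width times thickness cubed, divided by 12. Use K ≈ 0.7 for a clamped base and a tip that pivots without slipping.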